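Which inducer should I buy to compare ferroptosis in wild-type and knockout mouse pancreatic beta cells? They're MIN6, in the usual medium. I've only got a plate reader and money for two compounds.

Buy (1S,3R)-RSL3, and make your second compound ferrostatin-1 to show that the death is ferroptosis. Usual MIN6 medium contains 2-mercaptoethanol, which bypasses the cystine transporter that erastin blocks, whereas RSL3 acts downstream on GPX4.

Seed about 30,000 cells per well in 96-well plates. After two days, switch both lines to medium without 2-mercaptoethanol, including for drug dilutions, since it can blunt RSL3 too. This may not hold in MIN6, so run your first curves with and without it, checking that vehicle wells tolerate its removal. Treat in triplicate for 24 hours with eight threefold dilutions from 10 µM, with and without 1 µM ferrostatin-1.

Read viability with whichever assay you already stock, such as resazurin or MTT, normalize each line to its own DMSO control in the same medium, and compare EC50s across three independent runs. Match passage and density, because crowded cells resist ferroptosis and can mimic a genotype effect.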